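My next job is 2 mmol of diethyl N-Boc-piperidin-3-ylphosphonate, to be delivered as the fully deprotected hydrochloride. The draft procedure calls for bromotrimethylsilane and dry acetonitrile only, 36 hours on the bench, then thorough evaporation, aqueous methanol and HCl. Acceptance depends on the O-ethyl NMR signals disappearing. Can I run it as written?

Everything this reaction makes stays together until the end. Whenever products can react with one another, a preparation can yield species that nobody intended. PCR shows the pattern by a different mechanism: long and short products from one tube pair into looped hybrids, which look like additional splice variants on a gel.

What could pair up in mine? I'll be generating a secondary amine alongside 4 mmol of ethyl bromide. Ethyl groups that move to nitrogen lose their O-ethyl signal too, so a contaminated batch would pass. Evaporation comes too late to help.

I'll revise it, because N-ethylation can happen at bench temperature, and leaving out base doesn't guarantee a protonated amine. I need 3-mercaptopropyl silica and triethylamine together, as base alone could make matters worse. On a small portion, I'll try three to four equivalents each of thiol and base, adding eight of bromotrimethylsilane at 0 °C before warming. After filtration and hydrolysis, I'll look for N-ethyl protons near 3.2 ppm, desalting first because triethylammonium mimics them.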